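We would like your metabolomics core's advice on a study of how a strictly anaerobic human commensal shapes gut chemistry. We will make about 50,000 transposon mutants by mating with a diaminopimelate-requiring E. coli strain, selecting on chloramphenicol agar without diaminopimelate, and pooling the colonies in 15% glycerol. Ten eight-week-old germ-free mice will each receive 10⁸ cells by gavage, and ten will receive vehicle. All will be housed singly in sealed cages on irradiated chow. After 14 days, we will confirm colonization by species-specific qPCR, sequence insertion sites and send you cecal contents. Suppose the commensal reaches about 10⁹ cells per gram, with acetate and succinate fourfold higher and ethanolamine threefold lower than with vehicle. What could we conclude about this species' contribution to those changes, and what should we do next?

The tempting reading is that the commensal caused all three changes. However, the groups differ by everything in the gavage, so what matters first is what the pool contains.

Glycerol is an unlikely explanation, since one small dose should be gone long before day 14. Chow is shared, and sealed single cages make repeated environmental contamination of just one group unlikely. Individual mutants could behave oddly, but insertion sequencing would reveal a takeover.

The E. coli donor is harder to dismiss. It carries the transposon's resistance gene, so chloramphenicol may not remove it. Omitting diaminopimelate stops its growth, but nongrowing cells can survive, and neighboring bacteria may supply the compound. Pooling colonies directly could therefore carry live donors into mice with no established competitors, where cross-feeding or escape from the auxotrophy might let them expand.

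Would you notice? Species-specific qPCR would miss them, and donor plasmid reads could be discarded as unmapped. Nor would the chemistry distinguish them, because E. coli produces acetate and succinate anaerobically and can consume ethanolamine. Finding 10⁹ commensal cells per gram does not exclude a substantial second population.

You could therefore conclude that the inoculum changed cecal chemistry, directly or through the host, but not yet how much this species contributed. I think the commensal probably contributes, although I would not confidently assign it any one change, particularly the ethanolamine loss. Donor carryover is a risk here, not an established fact.

Next, test the pool and cecal contents from both groups for E. coli, using specific qPCR and aerobic plating on rich medium with and without diaminopimelate. Air excludes your anaerobe, while the supplement recovers donors that an ordinary sterility plate would miss. Test the pool before gavage if you still can.

If the cecal samples are negative, attributing the changes to colonization by this species is reasonable. If E. coli has established, repeat with a repurified, verified donor-free library before making that claim.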